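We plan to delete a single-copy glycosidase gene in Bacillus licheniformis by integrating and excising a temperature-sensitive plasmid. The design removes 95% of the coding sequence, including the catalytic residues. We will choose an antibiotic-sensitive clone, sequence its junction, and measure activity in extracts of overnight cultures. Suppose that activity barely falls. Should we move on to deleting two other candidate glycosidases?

Most people would first suspect an active truncated enzyme, but your design leaves no catalytic site.

I would look instead at the gap between what you verify, a change at one address, and what you assume, that the cell no longer has the gene. A local test gives the same answer whether a sequence has vanished or survives somewhere else. Any later reasoning that depends on its absence inherits that uncertainty.

Your junction read describes the original site, and antibiotic sensitivity describes the plasmid marker. If an expressed copy of the glycosidase gene sat elsewhere, both would look right while activity stayed high. You would credit other enzymes with its work, and build two more deletions in a strain that still made the first.

In B. subtilis, some clones acquire a displaced copy of the target during pMAD deletion, even though the parent has only one. The evidence is slight and the cause unknown, so in B. licheniformis this is only a suspicion. It is cheap to test, however, and a correct junction with vector loss cannot exclude it.

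Your next experiment should be a PCR with both primers wholly inside the deleted sequence, avoiding anything shared with the other glycosidase genes. Test several independent, colony-purified candidates. Parental DNA should amplify, a no-template reaction should stay blank, and each candidate's DNA should yield a product from an unrelated locus. If the internal band appears, restreak and retest with fresh DNA, since a mixed culture or contamination could also explain it, and discard clones that stay positive. Move on to the other genes only if activity persists in a clone without that band, and repeat the check after each new deletion.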